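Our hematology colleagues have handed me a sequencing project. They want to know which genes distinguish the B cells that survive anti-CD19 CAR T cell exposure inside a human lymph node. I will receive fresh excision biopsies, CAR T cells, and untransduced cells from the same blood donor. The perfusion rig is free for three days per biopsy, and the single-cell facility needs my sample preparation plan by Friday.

Ordinarily I would sandwich the pieces in collagen sponges, but with lymph node that lets lymphocytes drift away and leaves the remainder less viable. My "survivor" genes could simply mark cells that stayed put or were stressed by culture.

So I will cast four 3 mm cubes per chamber in 300 µL of 0.5% agarose at 40 °C, with no sponges. Once it sets, I will add 10 mL of medium and cycle 3 mL back and forth at 1 mL/min.

After 24 hours, CFSE-labeled T cells go into the medium, one per tissue B cell. I would have guessed that agarose blocks them, yet enough arrive to deplete B cells over the next 48 hours. The gel stays.

Before sequencing, I want fewer live B cells than in the untransduced arm, and labeled cells visible inside sections. Entry will be sparse, so surviving does not prove resistance. This approach rests on little evidence, so my first biopsy will also test retention and viability against fresh tissue.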